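To assess someone's supply of the metabolite NAD+, analysts can dry blood on a card and extract it later. The compound dwindles on the card, yet can accumulate in frozen water extracts, probably through enzymes that survive drying. Whenever a specimen stays chemically active, its reading partly records its storage history.

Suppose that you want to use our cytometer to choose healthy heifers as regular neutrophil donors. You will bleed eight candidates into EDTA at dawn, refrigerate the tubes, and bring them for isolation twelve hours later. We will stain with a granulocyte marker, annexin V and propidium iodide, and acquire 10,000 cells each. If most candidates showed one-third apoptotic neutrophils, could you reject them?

Your tubes, like those extracts, would spend a long time cold but active. Instead of enzymes adding a metabolite, you have short-lived cells carrying out their death programme. Apoptosis will read high, and you could discard perfectly good donors.

We would draw no conclusion about the animals. Even healthy cattle blood yields roughly 30–40% apoptotic neutrophils after twelve refrigerated hours, and acid citrate dextrose does not prevent this. Solvent can stabilise an NAD+ extract, but your cells must stay alive, so the remedy is speed. Please book isolation to begin within three hours of the first bleed, including travel and handover, and judge donors on those preparations. Expect about 90% of neutrophils to be negative for both death stains.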